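If lake water makes just as much methane after its methanogenic microbes are inhibited with BES, a hasty reader concludes that they contributed nothing. However, BES can stimulate other methane production in oxygenated water, possibly by photosynthetic bacteria. The gain could mask a real loss.

The error can also run the other way. Clodronate liposomes placed in a mouse's abdominal cavity kill macrophages there, but travel onward and kill liver macrophages too. Cavity cells may then receive credit for both populations' work. The mechanisms differ, but each treatment changes more than its user counts.

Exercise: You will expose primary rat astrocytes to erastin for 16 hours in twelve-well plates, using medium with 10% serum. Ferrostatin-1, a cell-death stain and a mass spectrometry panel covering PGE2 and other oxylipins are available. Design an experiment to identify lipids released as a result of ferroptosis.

Solution: Attribution will rest on an inhibitor, so ask what else feeding the readout it might alter, since that change will be misassigned. Ferroptosis corresponds to the cavity cells, and routine prostaglandin synthesis to the liver. Ferrostatin-1 can reduce routine release in mouse fibroblasts, possibly by scavenging necessary peroxides. If astrocytes behave likewise, restoring untreated levels would overstate ferroptosis dependence.

Conveniently, this side effect can be measured directly in uninduced wells. Run vehicle, erastin, ferrostatin-1, both compounds, and cell-free medium together. Compare ferrostatin-1 with vehicle to estimate basal suppression. Accept rescue if co-treatment divided by inhibitor alone is close to one and clearly smaller than erastin divided by vehicle. Finally, list as released only lipids that erastin raises above both vehicle and cell-free medium. Those exceeding vehicle alone may be leftovers that dying cells failed to consume.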